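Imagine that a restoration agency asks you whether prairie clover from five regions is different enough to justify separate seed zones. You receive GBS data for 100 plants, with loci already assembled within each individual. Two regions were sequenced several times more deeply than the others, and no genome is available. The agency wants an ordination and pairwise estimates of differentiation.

Notice those deeper libraries. Merging with cstacks can silently discard shared tags, especially well-covered ones, so your ordination could reflect missing data.

Instead, pool the consensus sequences, labelled by plant, and rerun ustacks with `-m 1`, since each record represents a locus. Keep tags found in half the plants. Then collapse those at least 98% identical before aligning reads, because alleles left as separate references conceal the very SNPs you need for measuring differentiation. The evidence covers few species, so compare shared-tag counts from both merges yourself.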